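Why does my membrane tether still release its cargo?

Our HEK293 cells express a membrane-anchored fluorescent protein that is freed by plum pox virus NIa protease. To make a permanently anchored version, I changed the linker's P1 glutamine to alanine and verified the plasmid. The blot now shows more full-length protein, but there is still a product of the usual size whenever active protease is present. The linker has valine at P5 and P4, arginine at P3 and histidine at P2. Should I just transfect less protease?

Using less enzyme might fade the band while leaving the linker cleavable. Your mutation has probably supplied a new site. NIa proteases favor valine at P4 and a small residue just after the cut, and sometimes tolerate an unusual P1. If cutting moves one residue toward the N terminus, your P5 valine becomes P4, arginine becomes P2, histidine becomes P1 and the added alanine becomes P1′. The product would differ by one residue, which a gel cannot show.

Start by laying out the mutant linker from roughly P8 to P3′. Try the cut at the two positions before and the two after the original bond. Treat a register as suspect whenever it has valine at P4 and alanine, serine, glycine or threonine at P1′, even without glutamine. Asparagine at P6 or a basic P2, such as your arginine, adds to the case. When nothing fits, a lone P1 substitution is reasonable. Here the upstream register fits, so keep your alanine and change the original P2 histidine to alanine too. Scan that version for any further sites before ordering it.

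Next, transfect the unmodified tether and both mutants side by side, each with active and catalytically inactive protease. Put a tag on each end, because either piece could be degraded quickly, and express the two expected pieces on their own as size references. Call the tether resistant only when protease-dependent fragments are undetectable with both tags. Extra full-length protein can simply reflect partial protection. If you need the exact cut position, use terminal sequencing or mass spectrometry.

Keep those controls, because the mechanism is inferred from sparse evidence in plants, and the double change has not been shown to stop plum pox protease. Changing P2 alone or putting proline at P1′ remains untested as a remedy. If you switch to tobacco etch virus protease, redo the scan with that enzyme's own preferences.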